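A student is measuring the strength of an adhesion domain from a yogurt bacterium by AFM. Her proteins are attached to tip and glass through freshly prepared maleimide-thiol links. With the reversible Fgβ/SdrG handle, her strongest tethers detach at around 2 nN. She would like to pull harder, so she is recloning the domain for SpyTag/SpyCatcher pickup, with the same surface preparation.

**What should she expect?**
Her maximum force will probably fall, although the new handle is covalent.

**Why would it fall?**
Reversible pulls reload the same anchors, especially on the tip, and tension promotes hydrolysis that opens and strengthens their succinimide rings. A covalent tether breaks on its first pull, with its rings probably still closed.

**What should she do?**
She should keep Fgβ/SdrG for the highest forces. Because the explanation is inferred, she can check it by comparing covalent tethers with and without mildly alkaline pretreatment of both anchors.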